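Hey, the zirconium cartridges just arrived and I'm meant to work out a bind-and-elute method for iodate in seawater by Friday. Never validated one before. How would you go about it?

I'd first get a spiked standard on and off the cartridge, then see what seawater does to it. Check that the packing is hydrous zirconium oxide and tolerates alkali, since silica-based versions won't. The main risk is early breakthrough, because about 28 mM sulfate competes with less than 0.5 µM iodate.

As starting conditions for a 500 mg cartridge, wash with 5 mL of 0.5 M NaOH, water, then 10 mM HCl until the effluent is acidic, and water again. Load 10 mL of filtered sample, freshly adjusted to pH 4 to 5, at 1 mL/min. Rinse with 3 mL of water and elute with five 2 mL portions of 0.5 M NaOH, letting each soak for five minutes. Neutralise before measuring.

On day one, run 10 µM iodate in both water and seawater, analysing the flow-through, rinse and every eluate. Iodate in the flow-through calls for slower loading, less sample or more sorbent. If it binds but doesn't come back, try 1 M NaOH and a longer soak. Judge that on the seawater run, since sulfate may keep iodate off sites that resist elution, though this is uncertain at trace levels. On day two, load seawater through a fresh cartridge in portions until 5% breaks through, and adopt two thirds of that volume.

Then freeze the method and validate it on two separate days. Run seawater unspiked and with 0.2, 0.5 and 1 µM added, each in triplicate, plus seven procedural blanks and an iodide spike to check selectivity. Set your criteria beforehand: 85 to 115% recovery after subtracting native iodate and an RSD below 10% are reasonable. Estimate the detection limit as three times the blank standard deviation, and calibrate in neutralised eluent.

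For detection, add sulfamic acid to remove nitrite, then KI, and read triiodide at 350 nm in a 5 or 10 cm cell. This also works directly on seawater, giving you a cross-check and a fallback for Friday. If you need total iodine or iodide too, keep some sample unacidified, as acid can shift the speciation.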